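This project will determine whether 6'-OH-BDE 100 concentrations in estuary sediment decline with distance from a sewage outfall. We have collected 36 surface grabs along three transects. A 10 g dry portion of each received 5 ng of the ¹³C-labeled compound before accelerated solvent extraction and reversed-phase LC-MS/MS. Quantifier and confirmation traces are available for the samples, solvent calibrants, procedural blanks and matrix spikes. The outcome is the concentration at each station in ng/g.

These traces reflect partial conversion of analyte and label into an unidentified, slightly earlier-eluting OH-pentaBDE. Extraction enhances this, so integrating only the parent lowers recovery and risks false negatives.

We will locate both peaks in every injection's labeled channel and accept only coeluting, confirmed native peaks. For all injections, R = (native parent + product areas)/(labeled parent + product areas). With calibration slope a and intercept b, concentration is [(R − b)/a] × 5 ng/10 g.

Similar parent and product response is unverified, and results may remain nearly twofold low, so we will report matrix spike recoveries.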